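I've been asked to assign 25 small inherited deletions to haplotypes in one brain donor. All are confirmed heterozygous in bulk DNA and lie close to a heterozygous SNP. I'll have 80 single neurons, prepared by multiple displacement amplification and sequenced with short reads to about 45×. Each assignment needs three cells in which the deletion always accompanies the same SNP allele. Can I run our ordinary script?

Rushing to loosen the script would admit conflicting evidence for no real gain. Perfect linkage is costly when each neuron must yield its own deletion calls, since it drops around 30% of phaseable inherited ones. That job can justify tolerating one reference-looking read on the deleted copy, with false discovery control in every cell. But my deletions are already confirmed, and I need just three clean cells out of 80. A cell that fails simply casts no vote, and plenty remain. I'll run the script unchanged and assign haplotypes from the perfectly linked cells.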